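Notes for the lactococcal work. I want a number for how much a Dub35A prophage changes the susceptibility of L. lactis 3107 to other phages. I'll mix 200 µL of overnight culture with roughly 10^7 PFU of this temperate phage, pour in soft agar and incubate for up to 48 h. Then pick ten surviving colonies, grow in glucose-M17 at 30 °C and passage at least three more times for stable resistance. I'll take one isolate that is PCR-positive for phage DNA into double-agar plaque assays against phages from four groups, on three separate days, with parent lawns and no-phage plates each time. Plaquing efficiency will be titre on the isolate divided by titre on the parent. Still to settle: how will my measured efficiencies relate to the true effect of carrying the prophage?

Let's imagine our ratios repeat beautifully on three days and are still wrong. Parent lawns and no-phage plates can't see how we chose the isolate. We selected for survival, and a cell can survive through prophage immunity or through a mutation in its cell-wall polysaccharide receptor. Such a mutation could block other phages too, and we would credit the prophage.

How likely is that? We plate roughly 10^8 cells, so we might expect tens to hundreds of receptor mutants. But the phage multiplies through the lawn, and lysogeny is usually orders of magnitude more frequent than mutation. Our isolate must also be PCR-positive. A receptor mutant is hard to infect, while an established lysogen is already immune and gains little from losing its receptor. A cell with both changes should be uncommon.

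Could the PCR mislead us instead? A colony picked from that plate carries free phage and perhaps neighbouring lysogens, so a mutant could test positive. Serial passage dilutes free phage heavily, although it doesn't separate a mixed culture. Streaking to single colonies during those passages closes that gap.

So we should expect our efficiencies to reflect the real effect of carrying Dub35A in 3107, with values near one for unaffected phages and lower values for those it blocks. Where no plaques appear, we report a detection limit. We already have ten survivors, so testing any strong reduction on two other PCR-positive isolates would cheaply confirm that ours is typical.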